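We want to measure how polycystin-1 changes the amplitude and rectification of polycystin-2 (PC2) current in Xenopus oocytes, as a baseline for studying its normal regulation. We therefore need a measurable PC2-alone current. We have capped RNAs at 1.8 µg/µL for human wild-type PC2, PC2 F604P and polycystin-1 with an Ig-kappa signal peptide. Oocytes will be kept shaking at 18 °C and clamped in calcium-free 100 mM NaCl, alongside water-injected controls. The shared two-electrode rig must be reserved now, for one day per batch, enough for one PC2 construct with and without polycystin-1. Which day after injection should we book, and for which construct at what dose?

The tempting booking is F604P on day three, since the mutant gives a dependable current and wild-type PC2 has a reputation for silence. But we should consider what that would measure. F604P forces the gate toward opening by altering S5, and amplitude and rectification both depend on gating. Polycystin-1 could act quite differently on that channel, leaving us a clean result that is a poor baseline for normal regulation.

So is wild type really out of reach? Its reputation reflects ordinary expression conditions, with moderate doses and a few days of incubation, often followed by recording in divalent ions that block inward current. Most PC2 stays in the endoplasmic reticulum, and what reaches the surface seldom opens. That makes the current small, but more channels should still make it larger. Our calcium-free bath relieves the block, our concentrated RNA permits a heavy dose, and oocytes keep translating for days. Waiting about a week gives surface protein time to build up.

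Survival is the cost of waiting, although good oocytes at 18 °C usually last that long. Removing calcium also opens endogenous conductances, especially connexin hemichannels, which could obscure a small signal. Our water-injected controls will show that background at the same age, and it is another reason to favour high expression.

Injection volume sets the ceiling. At 1.8 µg/µL, 50 nL holds 90 ng, but spending it all on PC2 would leave no room for its partner. PC2 must be equal in both groups, or dilution would look like inhibition. Polycystin-1 has over four times the coding length, so equal masses come reasonably near the complex's ratio of three to one.

We'll book day seven for wild-type PC2 at 45 ng per oocyte, with or without 45 ng of polycystin-1, in 50 nL throughout. We are moderately confident, since a current too close to background remains a real risk. We'll inject twice our usual number of oocytes so that enough healthy ones reach the rig.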